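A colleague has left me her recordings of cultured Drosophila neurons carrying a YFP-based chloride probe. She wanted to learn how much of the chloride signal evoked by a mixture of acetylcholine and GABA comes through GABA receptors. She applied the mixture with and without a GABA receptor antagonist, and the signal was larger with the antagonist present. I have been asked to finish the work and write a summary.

A quick summary would blame the larger signal on acidification, or say GABA receptors carry no chloride, and both could be wrong. Those receptors may shunt the excitation from acetylcholine. Blocking them could let the cell depolarize further and drive extra chloride through other routes. At room temperature, each additional 10 mV raises the passive chloride level about one and a half times.

I will therefore repeat both conditions with gluconate replacing all but about 8 mM of external chloride. If the extra signal goes, I will favor influx. If it stays, I will look at pH and optics. I will monitor pH anyway, since substitution may disturb it.

Next I need current-clamp recordings with antagonist, mixture and both, to see whether depolarization grows. Gramicidin patches will tell me whether voltage actually passes the chloride reversal potential, as inward movement requires.

I have no direct evidence for this mechanism in these fly cells. Comparing responses at a fixed voltage would test it and give a fairer estimate of the receptors' share.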